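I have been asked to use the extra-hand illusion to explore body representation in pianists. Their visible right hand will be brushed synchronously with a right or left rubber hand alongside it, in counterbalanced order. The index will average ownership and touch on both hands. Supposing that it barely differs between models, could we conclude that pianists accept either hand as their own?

My first thought is that habituation could flatten the comparison, but counterbalancing keeps it from favouring either model. What troubles me more is drawing a conclusion about one experience from a number containing two. If only one shifts, the other holds the number back. I remember this from cells that eat holes in gelatin: distant holes, probably made by secreted enzyme, can change far more than those beneath the cells, and counting them together mutes the contrast.

Here ownership would be the distant holes, and doubled touch the steadier local ones. A wrong-sided hand can lower ownership while touch on both hands remains about as strong, although that preservation is thinly documented. Perfectly ordinary pianists could therefore give a flat index, and we would credit them with unusual flexibility.

I could not draw that conclusion. I will compare the models on ownership alone, within participants, including the side-neutral statement "It felt like my hand". Touch gets its own analysis. To claim that pianists accept both equally, I will need high ownership ratings for each and an equivalence test with a margin fixed beforehand.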